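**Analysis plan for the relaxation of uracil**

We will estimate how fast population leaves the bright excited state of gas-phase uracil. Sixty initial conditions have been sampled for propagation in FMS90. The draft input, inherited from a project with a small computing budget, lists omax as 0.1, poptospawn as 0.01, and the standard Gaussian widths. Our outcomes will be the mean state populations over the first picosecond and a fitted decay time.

The inherited omax of 0.1 is low enough to distort the decay time. It excludes any child whose absolute overlap with an existing function reaches 0.1 after back-propagation to the start of spawning mode, so population may linger for lack of functions to receive it. A large value would not solve this. FMS90 also requires the absolute parent-child overlap at the spawning point to exceed omax, which excludes useful children near 0.9. We will therefore proceed as follows.

1. We will fix omax at 0.5 for the primary analysis. Any slower decay obtained at an extreme value will be regarded as a probable artifact and will not enter the uncertainty estimate.

2. Before production, we will run a few pilots with low csthresh and plot the nonadiabatic coupling magnitudes. The production threshold will trigger spawning where each peak starts to rise. This choice can outweigh omax, and we will check it by lowering it further.

3. We will retain poptospawn at 0.01, because values above roughly 0.1 can strand excited population. The widths will remain standard, and the time step, regularization threshold and overlap screening threshold will stay at their defaults.

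4. We will repeat the same initial conditions with omax at 0.4 and 0.6. Support for this interval is limited, so its suitability for uracil needs a direct check.

5. If those populations differ, we will tabulate accepted spawns and assign each rejection to the parent test or the duplication test. If we can alter the code, we will then adjust each test independently.

6. We will monitor norm and energy for propagation faults only, since neither exposes an absent spawn.

7. We will report the primary decay time and describe agreement across settings as stability. Any claim that the dynamics are accurate will require an exact quantum benchmark, where one is affordable.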